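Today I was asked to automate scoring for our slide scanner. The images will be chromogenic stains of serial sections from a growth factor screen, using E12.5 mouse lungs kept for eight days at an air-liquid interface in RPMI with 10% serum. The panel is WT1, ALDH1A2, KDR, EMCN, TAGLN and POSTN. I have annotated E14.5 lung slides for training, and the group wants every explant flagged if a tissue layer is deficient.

If I train on those slides, the software will learn that healthy lungs have a WT1 and ALDH1A2 rim. Explants this old may lack that pattern without any treatment, so I could end up flagging the whole screen. Merging the two stains or selecting only the top edge would not protect me. KDR has a similar weakness, even when EMCN shows that endothelium remains.

My reference therefore has to be untreated day-eight explants. I will request several independent ones, with E14.5 sections in the same run to show that the staining works.

Each marker gets into the classifier only if it repeatedly labels the right structure in those explants. I expect EMCN, TAGLN and POSTN to qualify, but the evidence is only qualitative, so I will inspect them myself.

Unless the mesothelial stains pass too, that field will read "not assessable", with no coverage value and no contribution to the flag.

Last, I will run coded controls withheld from training. If they come out abnormal, I need to fix my criteria before scoring any growth factor.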